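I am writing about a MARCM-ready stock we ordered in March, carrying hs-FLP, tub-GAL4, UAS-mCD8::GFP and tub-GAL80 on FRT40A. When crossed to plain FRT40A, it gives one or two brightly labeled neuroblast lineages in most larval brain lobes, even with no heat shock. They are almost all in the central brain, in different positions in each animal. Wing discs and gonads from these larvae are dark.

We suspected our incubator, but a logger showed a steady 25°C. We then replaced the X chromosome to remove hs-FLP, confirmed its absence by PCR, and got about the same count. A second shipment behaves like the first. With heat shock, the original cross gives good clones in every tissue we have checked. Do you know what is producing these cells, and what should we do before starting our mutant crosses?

These are most likely lineages in which tub-GAL80 has spontaneously switched off. Such silencing mainly affects larval central brain neuroblasts and appears to be epigenetic, though the mechanism is unknown. A neuroblast and its progeny turn green without recombination. Your controls exclude leaky FLP and accidental heat shock, and another shipment is unlikely to help. Physical loss of GAL80 is possible, but fits the frequency and tissue specificity less well.

This matters because these lineages would remain heterozygous in your mutant crosses and dilute any phenotype.

Before starting, test an FRT40A stock with an independent tub-GAL80 insertion, since the rate depends on the insertion. Check the insertion name, as many stocks share one. Count labeled lineages in about 20 lobes with and without heat shock, keeping food, temperature and age constant, and choose the stock with the best ratio of induced to background clones. A second tub-GAL80 can also reduce the background, but both copies must be on 2L, distal to the FRT.

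Include unshocked siblings for every genotype and, where possible, confirm each mutant clone by loss of protein or, for a suitable allele, transcript. Alternatively, add a GAL4-independent marker such as ubi-RFP to the GAL80 arm, which true clones will lose. With either check, your present stock is usable. Size and brightness won't reliably identify false clones. If you can't verify clones or find a quieter insertion, use twin-spot MARCM, which doesn't depend on GAL80. Your disc and gonad experiments can go ahead.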